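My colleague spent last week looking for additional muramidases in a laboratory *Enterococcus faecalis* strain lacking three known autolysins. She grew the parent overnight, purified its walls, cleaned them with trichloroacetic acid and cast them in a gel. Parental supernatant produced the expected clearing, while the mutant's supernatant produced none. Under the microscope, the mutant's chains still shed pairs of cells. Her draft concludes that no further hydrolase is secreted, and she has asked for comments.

These gels register the loss of wall material, so an enzyme can cut bonds without leaving a band. Highly cross-linked parental walls probably survive modest cutting, which leaves the draft's conclusion unsupported.

Above all, she should obtain the poorly cross-linked Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative in her strain's background and use its washed, autoclaved cells as substrate. Walls from a different isolate could be less sensitive. She should harvest near OD600 0.3 instead of overnight.

Her acid cleaning also matters. It removes polymers that some hydrolases require, although others work better without them. She needs separate gels of treated and untreated cells, each at roughly 0.2% weight/volume. She can then reload 20 µL of each supernatant and allow 72 hours of renaturation at 37°C.

Since support for weakened substrates is limited to one enzyme, identically prepared parental cells belong in the experiment too. Any new band needs identification, deletion and complementation. For now, the draft can say only that nothing was detected on stripped parental walls.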